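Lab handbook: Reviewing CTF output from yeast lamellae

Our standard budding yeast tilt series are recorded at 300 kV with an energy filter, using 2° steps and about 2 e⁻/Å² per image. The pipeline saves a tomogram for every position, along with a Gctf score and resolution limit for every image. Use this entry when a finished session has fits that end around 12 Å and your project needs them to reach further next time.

1. List score and resolution limit separately for each image taken square to the lamella. They respond differently: from about 1 to 9 e⁻/Å², added exposure lifts the score but leaves the limit nearly unchanged.
2. Measure the local thickness of each tomogram and plot the limit against it. Thickness is the better predictor, perhaps because defocus varies through the specimen and smears the outer rings.
3. Mill to the thickness at which the plot meets your requirement, or choose areas already that thin. This is the change most likely to help. Treat 180 nm as a provisional ceiling for averaging.
4. Verify that thickness fell and the fits extended, since the link is correlational. Compare exposures only at equal thickness, or a thin lamella will flatter its settings.
5. Default to 3° steps, which balance alignment against signal for per-particle refinement. Across ±60°, this gives 120/3 + 1 = 41 images at about 3 e⁻/Å² each.

Do not assume the same indifference to dose at high tilt, below 1 e⁻/Å² or in thin purified samples.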